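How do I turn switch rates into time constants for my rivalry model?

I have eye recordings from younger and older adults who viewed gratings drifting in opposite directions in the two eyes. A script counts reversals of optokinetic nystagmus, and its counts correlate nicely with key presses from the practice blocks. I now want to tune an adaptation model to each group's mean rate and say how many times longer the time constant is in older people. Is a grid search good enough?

Your script's only validation is a correlation, which says nothing about scale. Even near 0.9, a detector can overcount slow switchers and undercount fast ones. A grid search will work, but it will probably return time constants that are too similar.

Fix the targets first. In both age groups, regress script rate on key-press rate, fitting M = hT + f. Here M is the measured rate, T the true rate, h the fraction caught, and f the false detections per minute. Sloppy pressing also flattens this line, so verify it with a replay of physical motion reversals.

If the groups share h and f, your model should reproduce the ratio (M_young − f)/(M_old − f), with each target set to (M − f)/h. Otherwise, use each group's own coefficients. Check blinks and tracking loss too, since extra false detections in the faster group could exaggerate the gap. Bootstrap participants through calibration and model fitting together, and report both raw and corrected fits.

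Evidence for this compression is limited to one detector, so confirm that your corrected rates match reference rates in held-out participants.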